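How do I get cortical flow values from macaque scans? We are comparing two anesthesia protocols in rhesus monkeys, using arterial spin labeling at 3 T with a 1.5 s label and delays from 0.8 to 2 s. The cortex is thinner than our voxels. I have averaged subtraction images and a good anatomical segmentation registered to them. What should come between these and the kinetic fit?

Separate three compartments, including cerebrospinal fluid (CSF). For every delay, regress the subtraction signal on gray, white and CSF fractions in a sliding 5×5 window, then pass the gray coefficient to your kinetic fit. The customary gray-and-white model mistakes label in CSF for tissue perfusion. In humans, expect an excess near 10% for cortex and 30% for choroid plexus at ordinary timings. Monkey values are uncertain, so drop the column once to gauge yours. Avoid interpreting the CSF coefficient as blood–CSF exchange, because arteries crossing the fluid contribute to it.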